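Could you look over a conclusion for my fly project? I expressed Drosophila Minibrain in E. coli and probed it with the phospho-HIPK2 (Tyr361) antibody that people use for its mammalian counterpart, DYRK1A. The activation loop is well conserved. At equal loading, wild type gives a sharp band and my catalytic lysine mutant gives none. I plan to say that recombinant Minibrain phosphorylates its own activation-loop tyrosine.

Claim tyrosine autophosphorylation, name the antibody, and leave the residue unassigned. Your lysine mutant loses all autophosphorylation, so off-site binding would produce the same blot. Conservation and previous use cannot help, since this antibody detects bacterial DYRK1A even without its activation-loop Tyr321.

To test Minibrain, change the corresponding tyrosine to phenylalanine and express all three constructs together. Probe with your antibody, a general phosphotyrosine antibody and a total-protein antibody. A surviving band rules out site specificity. A lost band supports your assignment only if that mutant still autophosphorylates elsewhere.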